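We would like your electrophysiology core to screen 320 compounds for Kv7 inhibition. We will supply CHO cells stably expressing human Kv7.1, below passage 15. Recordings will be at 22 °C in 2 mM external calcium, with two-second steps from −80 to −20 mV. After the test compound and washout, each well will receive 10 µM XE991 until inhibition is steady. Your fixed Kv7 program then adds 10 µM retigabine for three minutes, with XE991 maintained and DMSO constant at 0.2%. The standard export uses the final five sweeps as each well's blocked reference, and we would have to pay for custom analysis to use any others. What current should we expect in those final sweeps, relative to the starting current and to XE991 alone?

Your final sweeps would be a poor blocked reference if retigabine restored current, so the subtype matters. Retigabine opens Kv7.2 through Kv7.5 by binding at a tryptophan in the S5 helix that Kv7.1 lacks. Although your step to −20 mV would readily reveal a shift in activation, your channel should not undergo one. CHO cells also have no appreciable native Kv7 current for retigabine to recruit.

Retigabine can weakly inhibit Kv7.1, but that mainly requires concentrations well above 10 µM, and here it would act only on the small current left by XE991. DMSO stays constant and XE991 remains present, which removes solvent changes and washout as sources of a difference.

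XE991 block depends on channel activation and can develop slowly, but you are waiting for steady inhibition, so three more minutes should add little. KCNE1 would reduce sensitivity to XE991, but your line is described as expressing Kv7.1 alone. Any rundown during those minutes would again affect only the residual current, and neither your temperature nor your calcium changes between the two periods.

For scale, a half-blocking concentration near 1 µM would leave about 1/(1 + 10), or 9%, of the channel current at 10 µM, with leak added to that.

You should therefore expect the final sweeps to show a small fraction of the starting current, roughly a tenth plus leak, and essentially the same current as with XE991 alone. I am confident of that equivalence, though less sure of the exact residual fraction. Use the standard export, as there is no reason to pay for custom analysis.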